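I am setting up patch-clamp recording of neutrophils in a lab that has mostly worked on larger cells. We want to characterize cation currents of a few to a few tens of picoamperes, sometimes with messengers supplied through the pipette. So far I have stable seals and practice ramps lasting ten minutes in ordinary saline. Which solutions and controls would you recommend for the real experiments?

Build your recipe around an anion channel blocker. Whole-cell dialysis brings on the so-called swelling-activated current even when the bath is 10–20 mOsm hypertonic. Replacing chloride only reduces it, because anions as large as gluconate still get through.

Start with 100 µM NPPB in every bath. Avoid tamoxifen, which acts slowly and later makes cells leaky. Check each cation current for sensitivity to NPPB, preferably using amphotericin perforated patch. That configuration essentially avoids the anion current, so it is also an alternative whenever you need no pipette messenger.

Replace most internal and external chloride with gluconate. Set pipette ionic strength near 150 mM using I = ½Σcz², where c is each ion's concentration and z its charge, and never trade salt for sugar. Silence proton channels with 100 µM free Zn²⁺, increasing total zinc and calcium to offset gluconate binding.

Follow pilot cells for all ten minutes, since residual contamination depends on your solutions. Then substitute chloride for bath gluconate, with matched free divalents and corrected junction potentials. Extra outward current shows that some anion conductance has escaped block.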